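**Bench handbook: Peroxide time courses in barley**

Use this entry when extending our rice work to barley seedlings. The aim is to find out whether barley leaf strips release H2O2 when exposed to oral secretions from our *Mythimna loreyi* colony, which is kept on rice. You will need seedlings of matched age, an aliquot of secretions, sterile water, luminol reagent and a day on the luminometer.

1. Do not score barley as unresponsive from a flat run with crude secretions. They cut luminol's light output even at 1:500 with no tissue in the tube, so they could conceal a burst. Strips in water suffer no such loss and cannot reveal it.
2. Dialyze the aliquot in 3.5 kDa cut-off tubing and save the contents. This preparation is workable for rice strips, and in barley it is a starting point to try.
3. Prepare 2 µM H2O2 in water with and without the saved fraction at 1:100, and read with luminol after five minutes. Dialysis is not guaranteed to clear the interference, and less light with the fraction shows that it persists.
4. Rest the strips in sterile water, then add the fraction to a final 1:100. Give matching strips water to account for handling.
5. Read before the addition and one, three and five hours afterward, so that each group has a baseline and a time course.
6. Log a clear rise above the controls as a barley response to the high-molecular-weight fraction.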